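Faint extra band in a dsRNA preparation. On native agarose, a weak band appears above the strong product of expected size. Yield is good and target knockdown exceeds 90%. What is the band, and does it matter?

It's most likely a multimer of your own RNA, and it almost certainly doesn't matter. During transcription and annealing, some strands pair with more than one partner, forming complexes that run above the simple duplex on a native gel. This is common in T7 preparations. With a strong band of the right size, good yield and over 90% knockdown, I'd use it as it is.

Less likely sources are incompletely annealed RNA, whose mobility depends on folding, or longer transcripts from a minor PCR product or incompletely linearized plasmid. Leftover template is also possible if you skipped DNase, particularly with a plasmid, since a PCR template would run close to the dsRNA itself.

If you want to know which, heat a small aliquot to 95°C for two minutes in magnesium-free buffer, such as TE with 50 to 100 mM NaCl, and cool it to room temperature over about an hour. Run about 200 ng beside untreated RNA and your template. A band that fades or shifts after reannealing was a pairing artifact. If it persists, loss with DNase identifies template, while an extra band in the template lane suggests that you transcribed a second product.

Only that last case deserves action, because an unrelated amplicon would give you dsRNA against another gene. Gel-purifying the template fixes it. For the next batch, start from a single clean PCR band, treat with DNase after transcription and let the RNA cool slowly. Any phenotype you plan to publish should still be confirmed with a second, nonoverlapping dsRNA, as it would be with a spotless gel.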